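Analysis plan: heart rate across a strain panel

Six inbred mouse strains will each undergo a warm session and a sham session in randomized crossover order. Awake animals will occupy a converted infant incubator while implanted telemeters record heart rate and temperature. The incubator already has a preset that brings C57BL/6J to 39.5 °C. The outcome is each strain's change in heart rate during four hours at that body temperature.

Each strain will receive its own incubator setting. The air temperature required can vary between strains by roughly 5 °C, and baseline temperature does not predict it, so a shared preset could overheat some animals and confound the cardiac comparison.

Two or three mice per strain will begin five degrees below the preset. We will add 0.5–1 °C only after a plateau below target, reduce the heat near 40 °C, and remove and cool animals at 40.5 °C or in distress. Crossover sessions will begin once every pilot trace holds 39.5 ± 0.5 °C throughout.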